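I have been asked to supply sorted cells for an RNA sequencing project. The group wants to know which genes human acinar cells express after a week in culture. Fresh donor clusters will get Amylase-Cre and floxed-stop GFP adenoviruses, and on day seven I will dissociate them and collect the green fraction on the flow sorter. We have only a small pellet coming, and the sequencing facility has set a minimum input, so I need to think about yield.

The natural first move is overnight infection in the incubator. But amylase transcription collapses there, and a cell that never makes Cre never reaches my collection tube. Chilling keeps the cells acinar while adenovirus can still transduce them. I will therefore give both vectors, each at a multiplicity of 100, in serum-free medium for a full night at 4°C. Then I will wash, restore serum and shift to 37°C for expression. Evidence is sparse, so I will check the green fraction against a warm-infected aliquot from this donor.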